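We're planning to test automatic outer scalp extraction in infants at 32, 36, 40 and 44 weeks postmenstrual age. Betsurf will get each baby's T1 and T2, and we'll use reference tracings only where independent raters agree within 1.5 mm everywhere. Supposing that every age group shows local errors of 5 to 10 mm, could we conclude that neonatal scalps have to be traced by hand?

Unreliable tracing is the obvious objection, but your agreement limit is far below those discrepancies.

Notice, though, that you are treating the run with the most inputs as the best that automation can do. An added input that marks the target badly can undermine a good one, so a failure of the pair says little about either alone. In your case T2, with its dimmer scalp edge, probably deflects the fit from the edge on T1. You would underrate automation and perhaps commit to months of needless tracing.

You could conclude only that this configuration falls short. Including T2 can inflate Betsurf's 95th-percentile scalp error between two- and threefold and nearly double its mean. The penalty extends from 32 to 44 weeks, so finding it at every age wouldn't show that newborn heads are inherently intractable.

Add two arms: Betsurf with only T1, and automatic T1 thresholding followed by filling in all three planes. Don't omit the second, because Betsurf can retain centimetre-sized misses even without T2. Measure distances from manual to automatic surfaces and back, and report each infant's mean, 95th percentile and maximum. Thresholding should give the lowest maximum, so see whether it meets your tolerance before resorting to hand tracing.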